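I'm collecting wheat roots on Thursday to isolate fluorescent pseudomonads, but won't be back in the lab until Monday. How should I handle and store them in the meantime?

Keep the roots cool and moist, with their soil still attached, and process them on Monday. Fluorescent pseudomonads survive four days at 4 °C well.

Dig the plants up to about 15 to 20 cm deep, since pulling strips off the fine roots. Cut off the shoots and put each root system in its own labelled polythene bag, loosely closed. Add no water, although a barely damp paper towel helps if the soil is very dry. Clean your tools and wipe them with 70% ethanol between samples.

Transport the bags in a cool box, with a towel separating them from the ice packs, then refrigerate them. A domestic fridge is fine if you box them away from food and the back wall, where they might freeze. Without one, keep the cool box shaded and replace the ice daily.

On Monday, shake off the loose soil, vortex about 1 g of root in 9 mL of sterile saline, and spread 100 µL of tenfold dilutions, down to one in a million, on King's B. Check under 365 nm UV after 48 hours at 25 to 28 °C. Populations can shift during storage, so treat any counts as approximate.

If you can, pour the plates before leaving, with 100 µg/mL cycloheximide to suppress fungi.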